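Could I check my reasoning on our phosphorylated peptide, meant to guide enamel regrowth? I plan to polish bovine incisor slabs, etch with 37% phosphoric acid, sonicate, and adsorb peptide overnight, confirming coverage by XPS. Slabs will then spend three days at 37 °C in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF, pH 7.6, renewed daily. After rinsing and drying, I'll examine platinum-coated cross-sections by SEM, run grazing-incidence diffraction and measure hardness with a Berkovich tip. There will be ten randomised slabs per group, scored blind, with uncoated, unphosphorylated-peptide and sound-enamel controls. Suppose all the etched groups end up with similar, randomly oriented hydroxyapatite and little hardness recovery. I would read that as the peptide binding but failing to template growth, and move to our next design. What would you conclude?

Let's start with how much mineral the bath can supply. At 2.58 mM calcium, each millilitre can yield at most about 0.25 mg of hydroxyapatite, roughly three micrometres of dense mineral on a five-millimetre square. A few millilitres renewed daily could therefore build a visible layer, so simple shortage is unlikely to explain failure.

Now we compare the two places that mineral can form. At pH 7.6 and 37 °C, this solution is strongly supersaturated, contains fluoride and has no stated stabiliser. It could plausibly precipitate within hours, while each batch stays for a day. Suspended particles would then consume the ions and settle on every slab. Our peptide film is roughly a nanometre or two thick, so even a thin deposit could bury it. Each renewal would repeat the process, leaving soft, randomly oriented apatite whatever the peptide can do.

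The uncoated control makes this more suspicious. Etched enamel exposes aligned crystals that can themselves seed aligned growth, so random mineral there suggests deposition from the bath. Sound enamel gives us a target for texture and hardness, but doesn't show that these conditions permit ordered regrowth.

Could the peptide simply wash off? XPS only establishes initial coverage, but phosphorylated peptides generally grip apatite well, and loss alone wouldn't explain the disorder on uncoated slabs. Drying cracks and the underlying enamel could distort hardness, but neither would erase a clear difference in crystal alignment.

I would read that outcome as initial binding with templating still untested, and keep the design for now. I am fairly confident that bulk precipitation is a real risk, though unsure it would dominate. The one precaution is to follow turbidity and filtered calcium in slab-free solution over 24 hours. If it precipitates, we lower the supersaturation until it stays stable between renewals, then repeat the comparison. If it stays stable and the peptide still makes no difference, moving on is reasonable.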